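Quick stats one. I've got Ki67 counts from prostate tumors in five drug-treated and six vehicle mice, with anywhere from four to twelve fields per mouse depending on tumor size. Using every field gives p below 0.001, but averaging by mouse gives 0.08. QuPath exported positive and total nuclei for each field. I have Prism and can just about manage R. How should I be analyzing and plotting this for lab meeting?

Use the mouse as your unit and report p = 0.08. You treated mice, so n is five and six. Fields from one tumor are correlated, and counting them as independent makes the p value misleadingly small.

For lab meeting, Prism is enough:

- Calculate one Ki67 percentage per mouse as summed positive nuclei divided by summed total nuclei, times 100. This stops sparse fields counting as much as dense ones, and may shift your p value a little.
- Enter those eleven values in a Column table and run an unpaired, two-tailed Welch's t test. Report the difference between groups with its 95% confidence interval.
- Plot one large dot per mouse with the group mean and confidence interval. To show variation within tumors, add the fields as small, faint dots colored by mouse, which makes a SuperPlot.

For a paper, a mixed model is a good alternative because it accounts for unequal sampling. With one row per field and unique mouse and field IDs, run:

```r
library(lme4)
d$group <- relevel(factor(d$group), ref = "vehicle")
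m <- glmer(cbind(positive, total - positive) ~ group +
             (1 | mouse) + (1 | field_id),
           family = binomial, data = d)
summary(m)
```

The field term allows for patchy staining, and exponentiating the group coefficient gives an odds ratio. With eleven mice, its p value can be optimistic, so keep the t test as your main analysis even if this dips below 0.05. Prism's nested t test on field percentages is a simpler version of the same idea.

Before presenting, check that QuPath thresholds were identical and fields were chosen without favoring hotspots. If you have whole-slide scans, counting all viable tumor removes field selection altogether.

Present the result as suggestive but inconclusive, and use the between-mouse standard deviation to size a follow-up cohort. More mice will help far more than more fields.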